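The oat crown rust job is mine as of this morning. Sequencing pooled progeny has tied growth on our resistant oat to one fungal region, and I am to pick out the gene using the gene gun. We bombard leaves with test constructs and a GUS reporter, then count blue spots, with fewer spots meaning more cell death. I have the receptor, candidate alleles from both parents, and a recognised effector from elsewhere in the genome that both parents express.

If both parents share that effector, the pools could not reveal it. My region might encode its suppressor, which receptor-candidate shots would miss because nothing would be triggering death.

My first session therefore needs particles carrying receptor, effector and each allele, alongside those pairs. I will fix effector dose, balance DNA, and include receptor-only, receptor-plus-effector and receptor-free shots. If only the colonising parent's allele lifts counts above receptor plus effector, and neither allele changes baseline counts, I have evidence for suppression. Partial recovery counts too.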